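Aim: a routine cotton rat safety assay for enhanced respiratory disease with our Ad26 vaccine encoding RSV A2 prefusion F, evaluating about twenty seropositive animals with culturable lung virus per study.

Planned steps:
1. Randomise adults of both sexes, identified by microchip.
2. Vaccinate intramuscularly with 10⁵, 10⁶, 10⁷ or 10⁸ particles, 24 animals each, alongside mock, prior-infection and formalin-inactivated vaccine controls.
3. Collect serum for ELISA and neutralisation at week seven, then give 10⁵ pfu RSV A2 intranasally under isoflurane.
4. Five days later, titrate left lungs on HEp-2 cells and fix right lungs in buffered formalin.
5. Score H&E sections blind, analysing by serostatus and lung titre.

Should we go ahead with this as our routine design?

Your informative animals must have responded to the vaccine yet still support lung infection, so it is worth asking whether each step helps produce and recognise them.

Isoflurane can affect airway inflammation, but a brief exposure shared by all groups is unlikely to matter five days later. Microchips are remote from the lung, and formalin touches only the side reserved for histology. Cell and serum proteins in the challenge stock can aggravate pathology in animals primed with them in the formalin-inactivated vaccine. That qualifies the positive control's mechanism, but it still shows that your scoring can detect alveolitis. Day five is a reasonable compromise between virus recovery and pathology.

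The larger concern is the pairing of vaccine and challenge. Ad26 expressing prefusion F induces both neutralising antibody and T cells, you are challenging with the matching strain, and the cotton rat lung is much easier to protect than the nose. Any dose sufficient for seroconversion may therefore nearly clear the lung. At lower doses, animals may simply fail to respond, and tenfold steps could jump over the narrow interval between these outcomes. Homogenisation adds to this by mixing virus with antibody from residual blood, potentially lowering culture recovery in precisely the animals you need.

Twenty of 96 means that roughly one vaccinee in five must qualify. If only one dose falls in the useful interval, nearly that whole group must be both seropositive and culture-positive. Otherwise, reassuring histology would mostly describe protected animals and nonresponders, saying little about enhancement during breakthrough.

I would not adopt this as routine yet. I think a shortfall is more likely than not, although its size is uncertain. First run a pilot with closer spacing at the low doses, comparing A2 with a subgroup B challenge that may break through more readily, and fix the routine design only once it yields enough seropositive, culture-positive animals.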